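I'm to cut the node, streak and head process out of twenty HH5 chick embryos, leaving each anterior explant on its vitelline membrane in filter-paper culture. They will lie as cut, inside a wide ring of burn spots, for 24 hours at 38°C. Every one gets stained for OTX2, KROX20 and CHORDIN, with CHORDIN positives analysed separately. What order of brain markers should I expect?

Leftover node is the obvious worry, but the CHORDIN stain will pick out those explants.

I'm less easy about reading position a day after cutting a gap in a moving sheet. Tissue that has lost its central attachment keeps growing and folding, and carries its markers into whatever space is free. The final stain shows only where it ended up.

Here the gap is the slot through the neural plate, and the wide ring lets the explant spread. The two halves will fold separately, grow forwards, collide and protrude backwards into the slot. So among explants expressing both markers, I should often find OTX2 behind KROX20, broken into two to four patches. I could easily mistake that for evidence that the node sets polarity.

That reversal is purely mechanical, so I'll change the setup. After clearing yolk and saline, I'll push the cut edges together with an eyelash knife. Then I'll burn small spots in the membrane with a soldering iron at about 250°C, close to the explant and all the way round, piloting the distance to avoid scorching. I'll confirm that the edges still touch and record the orientation. Then I can expect a healed midline, with OTX2 in front of KROX20.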